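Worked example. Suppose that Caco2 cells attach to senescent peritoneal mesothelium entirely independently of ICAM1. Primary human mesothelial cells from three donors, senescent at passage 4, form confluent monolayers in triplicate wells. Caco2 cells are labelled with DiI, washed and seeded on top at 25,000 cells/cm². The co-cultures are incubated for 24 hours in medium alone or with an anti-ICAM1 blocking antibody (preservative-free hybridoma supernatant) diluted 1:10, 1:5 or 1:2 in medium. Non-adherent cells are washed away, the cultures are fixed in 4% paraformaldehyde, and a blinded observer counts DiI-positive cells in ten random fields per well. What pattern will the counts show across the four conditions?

If attachment is entirely independent of ICAM1, blocking it removes nothing the Caco2 cells need. A misleading result would therefore be a fall in counts with increasing antibody, while the medium-only wells looked normal. Working backwards, I would suspect whatever else arrives with the antibody, because medium alone doesn't control for that.

At 1:2, half the liquid is hybridoma supernatant. Could its protein or buffer interfere with attachment? Such supernatants typically contain roughly tens of micrograms of antibody per millilitre, which is little beside the milligrams of protein in ordinary serum-containing medium. The vehicle is itself culture medium, with physiological salt and the calcium and magnesium that adhesion requires. Azide could do real damage over 24 hours, but this preparation has no preservative.

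I also wonder about the supernatant being partly spent, with less glucose and glutamine and more lactate. To change the counts appreciably, it would have to injure the monolayer, prevent attachment or substantially alter Caco2 division within a day. Even the strongest condition retains half fresh, buffered medium, and freshly seeded Caco2 cells divide only modestly in that time. A badly exhausted supernatant might cause a small dip at 1:2, but nothing here suggests one. A matched irrelevant hybridoma supernatant would test that explanation if a dip appeared.

I expect approximately equal DiI-positive counts in medium alone and at 1:10, 1:5 and 1:2, with no consistent dose-dependent decline. The three donors may support different absolute numbers, but within each donor the pattern should be flat apart from ordinary scatter.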